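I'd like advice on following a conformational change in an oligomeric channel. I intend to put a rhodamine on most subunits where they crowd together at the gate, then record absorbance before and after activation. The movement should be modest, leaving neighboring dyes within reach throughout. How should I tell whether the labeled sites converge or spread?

Prepare two samples, at roughly 0.4–0.6 and 0.05 dyes per subunit, and measure anisotropy and lifetime in both states. Provided lifetimes stay constant, a smaller anisotropy deficit in the heavier sample means less dye-to-dye transfer (homo-FRET), and hence spreading.

Absorbance alone can mislead. Acid opens the tetramethylrhodamine-crowded inner gate of a KcsA variant in detergent, yet produces more stacked dimer. That reversal isn't established in other systems, so allow for either sign in yours. Let the spectrum flag the transition, and base your motion claim on anisotropy or known structures.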